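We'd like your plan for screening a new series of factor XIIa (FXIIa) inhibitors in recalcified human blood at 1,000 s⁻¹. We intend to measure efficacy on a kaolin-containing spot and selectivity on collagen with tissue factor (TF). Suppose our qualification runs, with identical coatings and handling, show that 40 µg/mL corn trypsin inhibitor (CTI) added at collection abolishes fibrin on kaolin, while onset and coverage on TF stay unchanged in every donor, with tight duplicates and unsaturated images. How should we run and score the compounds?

Keep collagen/TF as your FXIIa-independent control.

That choice can go wrong, because in recalcified human blood at this shear FXIIa can supply part of the drive for fibrin on immobilised TF. CTI then removes more fibrin there than on collagen alone, and a selective compound may be wrongly rejected. The outcome depends on the laboratory, which is why each should check its own system. The qualification you describe is that check. The kaolin response shows that your CTI works, it is present from collection, and neither the timing nor the amount of fibrin on TF responds. You can proceed conventionally.

1. Keep the coatings, collection procedure, shear and run length that you qualified, since your evidence applies to those conditions.
2. Collect each donor's blood into citrate containing vehicle, CTI or test compound. Match the solvent and the delay before perfusion.
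3. Include a sample with 1 µM inactivated factor VIIa to show that the TF spot can register inhibition.
4. Recalcify and run each condition in duplicate. Use separate lanes for the two surfaces, if that is how you qualified them, and keep imaging settings fixed.
5. Record fibrin onset and final coverage. Within each donor, subtract treated coverage from vehicle coverage, and report the baseline beside the reduction.
6. Score efficacy on kaolin across a concentration series. Score selectivity on collagen/TF at the same concentrations, using the variation among vehicle and CTI runs to define an unchanged result.

If a compound reproducibly delays or reduces fibrin on your TF spot when CTI does not, flag it for off-target activity and profile it against other clotting proteases. Advance the compounds that suppress fibrin on kaolin and leave collagen/TF unchanged.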